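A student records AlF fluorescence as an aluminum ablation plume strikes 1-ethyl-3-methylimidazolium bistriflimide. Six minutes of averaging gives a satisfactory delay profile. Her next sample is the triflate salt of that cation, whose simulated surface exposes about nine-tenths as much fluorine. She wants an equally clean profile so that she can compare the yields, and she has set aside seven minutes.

**What signal should she expect?**

She should plan on a triflate-to-bistriflimide ratio, r, of 0.07–0.10. Both anions carry trifluoromethyl groups, but similar exposure does not ensure similar yield. Competing reactions or loss of newly formed AlF probably suppress the triflate signal. Nor would a modest general correction rescue the simulation, since tetrafluoroborate exposes far less fluorine than bistriflimide and yields about as much. Each anion needs its own measured response.

**How long will an equally clean profile take?**

She should multiply the reference time by 1/r if signal shot noise dominates, or by 1/r² if background dominates. With r = 0.07, six minutes becomes about 86 minutes or 20 hours at unchanged fluence.

**How can she confirm this before booking the instrument?**

The starting ratio rests on one apparatus, so she should run a pilot at high fluence, where triflate is easier to quantify. She should alternate both liquids at that fluence, integrate each profile up to a cutoff before wall-scattered AlF returns, and recalculate using her own ratio and reference time.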